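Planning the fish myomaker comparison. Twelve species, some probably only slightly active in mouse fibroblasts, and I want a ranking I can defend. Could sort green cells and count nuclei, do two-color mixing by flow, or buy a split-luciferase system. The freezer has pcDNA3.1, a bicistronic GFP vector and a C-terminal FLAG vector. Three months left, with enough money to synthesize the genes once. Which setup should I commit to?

I'd commit to untagged genes expressed alone from pcDNA3.1, with split luciferase for the ranking and microscopy to confirm it. A bicistronic vector can make a weak fusogen look inactive even in green cells, possibly by lowering its expression. That may not apply to myomaker, but a strong control working in that vector wouldn't rule it out. A C-terminal FLAG could disturb myomaker's functionally important, palmitoylated tail. Luciferase makes twelve species at several doses manageable, whereas flow can mistake stuck cells for fused ones and lose large syncytia.

Order all twelve codon-optimized for mouse by the same method, already cloned, with identical Kozak sequences and flanking sites, and with their stop codons. Fibroblasts need myomaker on both sides and myomixer on at least one, so both populations get the test ortholog, a fixed amount of the same myomixer, and one reporter half. Mouse myomaker is the positive control, and myomixer alone sets background.

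While the genes are being made, pilot with mouse myomaker, starting with 500 ng total DNA per well of a 24-well plate, mixing the next day into confluent white 96-well plates, and reading 24 and 48 hours later. Diluting the myomaker plasmid will show whether you can detect weak activity. If that isn't working by week four, fall back on cotransfected GFP and blinded counts of nuclei in cells with three or more, checking that weak positives still fuse with the GFP plasmid added.

For the real comparison, run every species on every plate at three doses, such as 20, 60 and 180 ng, topped up with empty vector. Use triplicate wells, four independent experiments and two DNA preps, with results normalized to mouse below saturation. Species that can't be separated statistically get reported as a tier.

The ranking will describe activity in mouse cells at 37°C, so the weakest deserve a retest with zebrafish myomixer and at about 30°C. To check for poor expression, you can make tagged copies by PCR for blotting, without paying for a second synthesis. A tag can itself change protein level or location, so compare each copy's fusion with its untagged version before trusting the blot.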